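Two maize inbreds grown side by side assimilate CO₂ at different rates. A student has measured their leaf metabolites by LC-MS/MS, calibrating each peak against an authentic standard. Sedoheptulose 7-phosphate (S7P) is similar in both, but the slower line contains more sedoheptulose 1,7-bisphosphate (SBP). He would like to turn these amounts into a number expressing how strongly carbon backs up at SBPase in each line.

Write the measured amount as T = A + X. Here A participates in photosynthesis, while X is inactive material or an indistinguishable compound. Calibration makes T accurate but cannot divide it. For maize SBP, X can be several times A, so the raw ratio may mostly reflect X.

A second observation is therefore required. Let leaves photosynthesise in ambient-level ¹³CO₂ under growth conditions, freeze-clamping them in the light over an hour. Suppose A turns over completely and X never labels. Once enrichment is high, virtually every active seven-carbon molecule contains some ¹³C. The unlabelled fraction at the plateau, corrected for natural abundance, is then m₀ ≈ X/T. Hence:

f = A/T ≈ 1 − m₀

Active ratio = (SBP × f_SBP)/(S7P × f_S7P)

Mean enrichment is diluted likewise, giving E ≈ f × E_ref, where E_ref belongs to well-labelled intermediates. The two-pool model is an assumption, so check that E/E_ref agrees with f.

Nothing here makes f equal between inbreds. Measure it in each and present raw and corrected ratios. Without labelling, A is unknown, and the argument must stand without SBP.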